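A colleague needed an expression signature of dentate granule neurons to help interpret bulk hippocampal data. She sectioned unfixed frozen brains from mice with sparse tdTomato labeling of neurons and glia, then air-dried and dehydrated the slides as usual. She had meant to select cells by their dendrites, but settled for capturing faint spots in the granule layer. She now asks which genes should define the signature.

No signature should be built from these captures, because their identity is unknown. Air-drying unfixed sections strips soluble reporter signal, apparently through damaged membranes, so the spots may be background. She should recollect using sparse eNpHR3.0-YFP or ChR2-YFP. Those direct fusions to multipass membrane proteins leave dendrites visible after drying, ethanol and xylene, which she should verify on an unfixed slide.

Were her labeling neuron-specific, cell bodies would suffice. She should then try tdTomato again before replacing it, with freshly embedded tissue and sections held frozen until quick dehydration.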